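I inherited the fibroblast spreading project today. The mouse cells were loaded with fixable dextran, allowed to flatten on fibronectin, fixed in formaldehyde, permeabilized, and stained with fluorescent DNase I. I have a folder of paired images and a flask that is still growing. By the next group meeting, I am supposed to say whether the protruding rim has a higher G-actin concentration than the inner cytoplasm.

Most people would divide DNase I by dextran and call the result monomer. That deals with thickness, but the probe also binds pointed ends and mitochondria. Filament ends could inflate my rim, while mitochondria, which also exclude dextran, could inflate the interior. In growth cones the central bias seems to win, but that evidence is slim and I have different cells.

Could I block the probe with G-actin? That would suppress binding to monomers and ends alike. I need to wash out soluble actin before fixation traps it, and see what still stains.

1. I will plate two sister groups, aiming for a dozen cells each, and repeat across cultures.
2. One group gets dextran, formaldehyde, and then detergent. I will image some fixed cells before and after permeabilization, since uniform dextran loss is harmless but regional loss is not.
3. The other goes alive into 1% Triton X-100 with 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and phalloidin and taxol at 10 µM each, osmotically matched to my cells. After 3–5 minutes, I will wash once and fix.
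4. Both get 5 µg/mL DNase I, identical imaging, and background subtraction. I must exclude nuclei, where the probe binds DNA.
5. In fixed-first cells, I will mask pixels with negligible dextran, then compute R = DNase I/dextran and E = R(rim)/R(interior).
6. Each region's residual fraction f is its mean DNase I intensity after live extraction over its fixed-first mean. Dextran plays no part, having washed away.
7. If f is greater inside, E is probably too low. If it is greater at the rim, enrichment may be spurious.
8. I will estimate soluble signal as R × (1 − f), bootstrapping both groups. This unvalidated correction assumes that all monomer leaves and other sites survive, so I will show f and uncorrected E too.

Even then, I cannot claim absolute concentrations or say how much monomer is able to polymerize.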